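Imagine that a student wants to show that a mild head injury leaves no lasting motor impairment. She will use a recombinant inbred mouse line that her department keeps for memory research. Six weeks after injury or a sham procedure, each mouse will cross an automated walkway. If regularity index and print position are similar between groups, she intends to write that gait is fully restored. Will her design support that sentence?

The usual approach treats matching scores as recovery, and its flaw is that it assumes the scores would respond to a deficit in these animals. We know that can fail. In male A/J mice eight weeks after mild spinal contusion, neither of her measures clearly distinguishes injured animals from shams. Yet Basso locomotor scores remain low, and the mice spend altered amounts of time on four paws and on girdle support, that is, on just the front pair or just the hind pair. Even A/J shams score poorly on her measures, which probably conceals the effect on print position and possibly that on regularity.

For head injury in another line, this is a risk to check. She should record three or more unbroken crossings from a few uninjured mice, ideally beside C57BL/6, and repeat this in six-week shams. Poor scores at matched speeds, with correctly labelled prints, point to a strain difference. She should then try both support measures first, confirming that they separate injured mice from their own shams and checking the influence of speed.

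Have her measure the baseline and add an independent motor test before she commits to her endpoints.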